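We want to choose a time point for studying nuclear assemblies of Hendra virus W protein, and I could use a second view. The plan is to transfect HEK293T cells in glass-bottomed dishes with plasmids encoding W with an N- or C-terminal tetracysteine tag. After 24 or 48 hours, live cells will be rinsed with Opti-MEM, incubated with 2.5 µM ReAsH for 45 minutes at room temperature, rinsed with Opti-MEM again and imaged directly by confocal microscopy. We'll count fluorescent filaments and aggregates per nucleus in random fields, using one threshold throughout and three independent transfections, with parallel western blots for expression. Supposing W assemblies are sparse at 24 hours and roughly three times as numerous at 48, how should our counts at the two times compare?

Let's start with what ReAsH needs. It was developed for abundant tagged proteins in living mammalian cells, and relies on reduced, accessible cysteines and enough local tag to stand above background. We have strong expression in HEK293T cells, a reducing nuclear compartment and structures that concentrate the tag, so the fit is good.

We should still ask what else lights up, because ReAsH binds other thiols and hydrophobic sites, and Opti-MEM will remove less of that than the usual dithiol wash. If false objects were as common as real ones at 24 hours, a threefold rise would read as twofold. To do that, though, background must form discrete, bright objects inside nuclei. Much of it is diffuse, cytoplasmic or in dying cells, which confocal sectioning and morphology let us exclude. Faint nucleolar staining might pass for an occasional aggregate, but hardly for a filament. A stained mock transfection at each time would let us set the common threshold above it, adding a dimercaptopropanol wash if needed.

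Could older assemblies bury or oxidise the tag? They could label less efficiently, but we are counting objects, so they would have to fall below threshold altogether. With many tags per assembly, partial labelling should usually suffice, and having the tag at either end gives us a check on burial. We also stain each dish afresh, so the later sample has no extra time to accumulate dye.

We should therefore expect low counts at 24 hours and roughly three times as many per nucleus at 48, perhaps slightly less if background contributes or neighbouring assemblies merge. That makes 48 hours the more useful time point. The westerns will show whether the increase accompanies greater W expression, which would help explain it without making the counts misleading.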